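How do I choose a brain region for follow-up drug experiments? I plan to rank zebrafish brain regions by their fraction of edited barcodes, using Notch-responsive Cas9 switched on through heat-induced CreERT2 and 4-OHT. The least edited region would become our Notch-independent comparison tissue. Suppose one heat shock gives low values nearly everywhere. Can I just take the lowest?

Best answer: No, because low values could reflect weak induction. One shock leaves most brain barcodes unedited in this line, whereas early heating followed by cycling edits most.

Give 8-hour embryos 35 minutes at 37°C, then overnight 10 µM 4-OHT at 28.5°C. At 24 hours, start barcode carriers, each in a PCR tube with 100 µl of drug solution, on 16 cycles of 25 minutes at 37°C and 45 at 28.5°C. Replenish after four cycles. Afterwards, allow four hours in dishes of drug at 28.5°C. Raise Cas9-marker-positive fish and rank regions from those.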